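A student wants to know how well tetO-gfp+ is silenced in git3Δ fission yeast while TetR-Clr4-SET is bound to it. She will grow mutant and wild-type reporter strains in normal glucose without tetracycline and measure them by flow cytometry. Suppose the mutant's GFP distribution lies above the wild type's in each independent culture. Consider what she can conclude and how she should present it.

These data arise when the tethered methyltransferase domain silences the reporter and the cytometer records the remaining fluorescence cell by cell. Brighter cells are less well silenced.

**Question 1. When would this difference interfere with an experiment?**

It would interfere if she added tetracycline and used the later GFP-off fraction to compare memory. Because git3Δ starts less silenced at this reporter, its cells could end up GFP-positive with inheritance intact. Dividing by the starting off fraction would not equalize the initial chromatin.

**Question 2. Does it interfere with hers?**

No. She is asking about silencing with the initiator in place, and she makes no claim about what persists after release. The difference between the distributions is exactly what she set out to measure, so it needs no correction.

**Question 3. What should she show and say?**

She should acquire both strains with the same settings and size gate, then show the overlaid distributions with their replicates. Since git3Δ increases silencing outside the mating-type boundary, her wording should be specific to this reporter. She can state directly that git3Δ weakens silencing of tetO-gfp+ while TetR-Clr4-SET is bound.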